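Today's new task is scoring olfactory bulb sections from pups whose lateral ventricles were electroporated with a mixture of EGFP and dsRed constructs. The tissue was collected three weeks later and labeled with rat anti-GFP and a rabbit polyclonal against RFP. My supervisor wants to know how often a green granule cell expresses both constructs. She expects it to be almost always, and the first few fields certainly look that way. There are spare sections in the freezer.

What else would make the green cells red? An anti-RFP that also recognizes EGFP would, and some rabbit ones do. Since that predicts just what she expects, the agreement proves nothing. Finding red-only cells wouldn't help, because the error runs in one direction. Little is known about its strength in sections, so I'll have to measure it.

The essential sample is a bulb that received EGFP alone. I'll run it beside a dsRed-only bulb, with our fixation, every antibody and unchanged imaging settings, and look for red in both weak and strong EGFP cells. Should I find any, I'll withhold the rabbit primary. If the red goes away, I'll replace that antibody and validate the new one. If it stays, I'll investigate the secondaries, bleed-through and autofluorescence.

Meanwhile, freezer sections without anti-RFP can show me native dsRed, though faint cells may escape detection.

I'll do the final count with thresholds that reject red in the EGFP-only tissue and still catch the dsRed-only cells. Until then, I won't call this overlap co-expression.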